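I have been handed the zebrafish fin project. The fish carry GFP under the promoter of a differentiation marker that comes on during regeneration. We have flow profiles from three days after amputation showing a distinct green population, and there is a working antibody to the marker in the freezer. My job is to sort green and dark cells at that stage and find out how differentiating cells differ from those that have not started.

I should first co-stain day-3 cells for GFP and the marker, counting how many protein-positive cells are dark. A newly activated reporter can trail its protein, so the green cells could be genuine while most differentiating cells sit in my comparator. That concern comes from mouse heart and may not apply to fins. I want over 90% agreement in both directions, with under 10% of dark cells containing the protein. Failing that, I will sort fixed cells by antibody after testing RNA quality, or validate a later day.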